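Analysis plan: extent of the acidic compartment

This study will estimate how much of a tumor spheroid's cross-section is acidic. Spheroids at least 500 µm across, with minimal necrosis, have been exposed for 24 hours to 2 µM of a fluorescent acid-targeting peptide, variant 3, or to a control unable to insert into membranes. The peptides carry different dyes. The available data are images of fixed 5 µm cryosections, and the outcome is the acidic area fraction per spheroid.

We expect the pH-low insertion peptide (pHLIP) to produce a moderate nonspecific rim, a minimum roughly 50-100 µm below the surface, and a substantially brighter core. At this dose and duration, acid-dependent retention appears to dominate over restricted penetration. We will therefore retain sections with intense central fluorescence and will not assume an inward decline. A simple positive threshold is unsuitable because it would count peptide adsorbed at the rim.

Only equatorial sections will be analyzed. After background subtraction, probe intensity P and control intensity K will be averaged in 20 µm bins of depth d. We will calculate S(d) = P(d) − K(d) × P(rim)/K(rim), initially taking the outer 50 µm as the rim. The area beyond the observed minimum where probe signal increases without control signal will be divided by total section area.

Because prior evidence is confined to one colorectal line, we will verify that central labeling is exclusive to the active peptide. Weak central labeling will prompt tests of incubation time and spheroid size. Intensities will not be converted to pH.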